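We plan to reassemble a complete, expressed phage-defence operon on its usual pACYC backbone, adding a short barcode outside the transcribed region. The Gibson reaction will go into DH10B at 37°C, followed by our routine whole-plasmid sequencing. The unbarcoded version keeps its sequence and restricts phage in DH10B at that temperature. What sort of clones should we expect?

You will be growing an active system in a cloning strain, and if that hurt the cells, defective versions would be favoured. This is the likely reason that one BREX operon comes back broken from DH10B and needs direct transformation into its assay strain, ER2683.

That outcome depends on the host being intolerant of the particular operon. Yours already stays intact and works in DH10B under these conditions, and the barcode changes none of its products. You have therefore chosen a strain known to maintain the active system.

Expect correct clones, with the occasional ordinary assembly error. Transform DH10B, select on your usual antibiotic and sequence as planned.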